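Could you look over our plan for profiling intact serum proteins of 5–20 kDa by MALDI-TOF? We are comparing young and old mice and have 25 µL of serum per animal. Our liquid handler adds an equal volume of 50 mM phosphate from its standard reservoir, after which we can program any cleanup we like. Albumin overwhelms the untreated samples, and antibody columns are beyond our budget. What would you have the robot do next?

The phosphate in that reservoir would undermine the cheapest useful cleanup, so refill it with pure water. In water-diluted serum, about 60% acetonitrile precipitates abundant proteins while many small ones remain soluble. Buffer salts bring the small proteins down earlier and erase that separation, whichever instrument reads the result.

Program 25 µL of serum, 25 µL of water and 75 µL of acetonitrile into solvent-resistant tubes. Mix, cap and sonicate in a 20 °C bath for 10 minutes. Centrifuge for 10 minutes at 12,000 × g, then transfer and vacuum-dry the liquid before your normal desalting and spotting. Do not soften this to 50%, which leaves extra albumin. Skip urea too, since acetonitrile already loosens protein structure.

I cannot promise the same window for every mouse protein. Take a pool through 45–70% in five-point steps, and inspect both fractions by gel and by immunoblot for the proteins you care most about. Use the lowest percentage that separates them from albumin, adding more water if none does. Check recovery with intact proteins spiked before and after precipitation.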